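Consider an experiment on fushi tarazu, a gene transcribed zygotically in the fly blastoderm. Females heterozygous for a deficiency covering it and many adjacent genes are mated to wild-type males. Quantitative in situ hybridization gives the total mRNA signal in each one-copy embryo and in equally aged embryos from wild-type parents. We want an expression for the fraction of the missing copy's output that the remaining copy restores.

Let each copy normally yield a, so controls yield 2a. If a lone copy restores a fraction c of the loss, it yields a(1 + c). The ratio of group means is then R = (1 + c)/2, giving c = 2R − 1.

This assumes equivalent eggs. A mother lacking one copy of many genes may make eggs that multiply zygotic expression by some factor m. Her one-copy offspring give

R(maternal) = m(1 + c)/2.

One ratio cannot determine both unknowns, whatever the sample size. Algebraically, c = 1/2 with m = 4/3 gives R = 1, exactly as complete compensation would.

To eliminate m, cross deficiency fathers to mothers of the control genotype. Then

c = 2R(paternal) − 1.

Run both directions together, and bootstrap embryos for intervals on each ratio and their difference. If they disagree, report both and take c from the paternal cross.

Evidence about m is sparse. It may lie above, below or at 1, and may include a balancer effect, so it must be measured for the stock in use.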